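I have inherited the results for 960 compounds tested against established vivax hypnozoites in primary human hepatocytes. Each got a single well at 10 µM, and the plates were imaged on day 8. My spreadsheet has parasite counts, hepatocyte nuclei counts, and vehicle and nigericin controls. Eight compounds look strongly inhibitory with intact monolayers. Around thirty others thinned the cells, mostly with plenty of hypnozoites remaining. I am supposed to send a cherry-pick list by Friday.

Sending only those eight could throw away a selective compound that I simply overdosed. Hypnozoites leave the count when they are cleared, and clearance seems to need healthy hepatocytes, so counts can climb back at toxic concentrations. I will therefore also pick everything with roughly 20% or greater nuclei loss, however many parasites remain. Those compounds get retested at 1 and 0.1 µM, with nuclei recounted. Any showing reproducible inhibition without cell loss will join the eight for full curves. I expect most to be nonselective, but the 10 µM wells cannot tell me which.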